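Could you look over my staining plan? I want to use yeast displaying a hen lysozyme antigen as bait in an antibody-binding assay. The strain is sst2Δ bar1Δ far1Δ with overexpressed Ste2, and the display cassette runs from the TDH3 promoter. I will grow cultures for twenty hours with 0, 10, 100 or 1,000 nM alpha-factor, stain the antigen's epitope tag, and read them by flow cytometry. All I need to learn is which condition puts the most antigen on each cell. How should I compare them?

Compare the background-subtracted staining directly.

In this background, alpha-factor raises protein per cell even from constitutive promoters, by up to about threefold for a displayed protein after twenty hours. That causes trouble when someone takes a brighter cell as evidence that a promoter is specifically regulated. Such a claim needs a constitutive control and, if the control rises, a correction. You, however, are asking how much antigen each cell carries. The additional protein is really on the surface, so it belongs in your answer.

1. Grow three independent cultures at each of your four doses, starting at the same density. Treat a strain lacking the display cassette in the same way.

2. At twenty hours, take equal numbers of cells and stain them identically. Titrate the antibody beforehand so that it remains in excess even for the brightest sample.

3. Acquire all samples with the same detector settings, and check that the signal stays on scale. Gate on single cells, leaving room for the altered shapes of treated yeast.

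4. For each culture, calculate antigen signal = median staining of displaying cells − median staining of cassette-free cells at the same dose.

5. Divide each treated signal by the untreated signal, and report these ratios with the spread among replicates. Describe them as changes in displayed antigen per cell.

Do not divide by side scatter or by another constitutive reporter's fold change. Either operation could remove part of the very gain you want and make a heavily coated cell look ordinary.

Prepare your bait at the dose with the highest background-subtracted staining. If two doses are indistinguishable within replicate variation, take the lower one and save the peptide.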